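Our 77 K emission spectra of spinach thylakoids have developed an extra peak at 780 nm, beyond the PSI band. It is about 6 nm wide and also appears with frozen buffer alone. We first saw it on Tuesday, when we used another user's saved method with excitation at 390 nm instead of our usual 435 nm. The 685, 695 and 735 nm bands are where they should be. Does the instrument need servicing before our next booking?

No, it doesn't need servicing. Your 780 nm peak is almost certainly scattered excitation light passing through the emission monochromator in second order. A grating set to 780 nm also transmits 390 nm, and frozen samples scatter strongly. The narrow width and its presence in buffer alone both fit. With your usual 435 nm excitation, the same artefact falls at 870 nm, probably beyond the end of your scan.

At the start of your next booking, I'd do the following:

1. Confirm it with frozen buffer by changing the excitation from 390 to 380 nm. The peak should move to 760 nm, whereas a real fluorescence band would stay put.
2. Reload your own method with 435 nm excitation, and the peak should disappear. Check the slit widths, detector voltage, spectral correction and filter settings too, since the borrowed method may have changed them.
3. If you ever need 390 nm excitation, put a long-pass filter with a cut-on around 500 to 600 nm on the emission side. It blocks the scatter while passing the chlorophyll bands. Many instruments have one built in that just needs selecting in the software. Without one, end the scan at about 765 nm.

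If the peak tracks the excitation but survives the long-pass filter, some real 780 nm stray light is reaching the sample, and a suitable band-pass filter on the excitation side will remove it.

Tuesday's spectra are still usable for band positions, because such a narrow peak at 780 nm won't affect the 685, 695 or 735 nm maxima. Exclude roughly 770 to 790 nm from any fitting or integration, and make sure that region wasn't used to set the baseline. Don't pool their F735/F685 ratios with your earlier data, though, because 390 and 435 nm light can excite the two photosystems in different proportions. If you need that comparison, rerun spare aliquots at 435 nm.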